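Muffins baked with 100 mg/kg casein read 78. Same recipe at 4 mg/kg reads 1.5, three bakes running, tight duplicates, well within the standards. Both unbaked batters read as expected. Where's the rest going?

Most likely it's still in the muffin, bound or aggregated by baking so that it no longer extracts or is recognised. Your batters point to the oven, and recovery from baked food can fall steeply at trace levels, as your 78% and 38% suggest. A limited amount of binding may take a larger share at low levels, though that mechanism is uncertain. Tight duplicates only show that the loss is consistent, and the kit standards can't reveal it because they weren't baked in your muffin.

The other candidate is baked matrix suppressing the assay, especially if you dilute the 100 mg/kg extract further and so dilute out the interference.

To separate them, bake a casein-free muffin and extract it. Spike that extract at the equivalent of 4 mg/kg, alongside the same spike in buffer. Also dilute your high muffin extract 25-fold in the blank extract, which should read about 3.1.

If both read properly, the loss occurs in baking or extraction. Try a heated extraction with SDS and a reducing agent, using a kit designed for it, since these can disrupt other ELISAs. If both read low while the buffer spike is fine, dilute further if sensitivity allows, or prepare standards in blank muffin extract.

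Should recovery stay poor, bake a blank and a series at roughly 0.5, 1, 2 and 5 times your decision level, allowing for moisture loss. Convert sample readings by interpolating between the neighbouring levels, without extrapolating below the lowest, and check with a separate bake at the decision level. Don't apply the 78% figure to trace results, because it would turn a true 4 mg/kg into about 1.9.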